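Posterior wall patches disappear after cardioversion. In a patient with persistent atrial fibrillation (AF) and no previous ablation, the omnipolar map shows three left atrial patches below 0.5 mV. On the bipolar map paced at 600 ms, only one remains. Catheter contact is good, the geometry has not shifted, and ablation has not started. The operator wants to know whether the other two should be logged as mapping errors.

Remap the atrium while pacing at 250 ms before judging either patch. Some myocardium produces healthy signals at slow rates but loses amplitude near AF rates, so the 600 ms map cannot distinguish it from artefact. Expect the large majority of vanished patches to return.

1. Keep the same pacing site, catheter and settings, and collect a similar number of points.
2. Retain only beats with 1:1 atrial capture. Pause if blood pressure drops, and watch for reinduced AF.
3. Match points within 3 mm along the surface, keeping the 0.5 mV threshold.
4. Log the patch that persisted at 600 ms as fixed. Log each of the others as functional if it is low at 250 ms, or unconfirmed if it stays normal.

If 250 ms cannot be sustained, note the fastest tolerated interval and report the case separately, because patches may remain hidden. If no fast map is possible, enter both as indeterminate. A returning patch is reproducible, but that does not show that it is fibrotic or needs ablation.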